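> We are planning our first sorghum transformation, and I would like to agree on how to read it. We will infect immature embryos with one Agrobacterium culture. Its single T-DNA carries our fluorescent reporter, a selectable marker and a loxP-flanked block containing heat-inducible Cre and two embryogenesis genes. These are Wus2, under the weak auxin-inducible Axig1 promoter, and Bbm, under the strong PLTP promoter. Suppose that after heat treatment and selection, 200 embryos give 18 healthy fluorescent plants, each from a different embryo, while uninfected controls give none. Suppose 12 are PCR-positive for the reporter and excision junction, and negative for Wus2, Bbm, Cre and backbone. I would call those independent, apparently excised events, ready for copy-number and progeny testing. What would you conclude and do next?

Your reading holds only if these plants carry the T-DNA, arose separately and have lost the embryogenesis block, so I tried to break each of those claims.

Wus2 is known to act on neighbouring cells, which means it can prompt untransformed tissue to regenerate. That could produce escapes, but it does not explain your 12. They survived selection, fluoresce and carry an excision junction, which shows that the block was present and then recombined. The different promoter strengths might affect how many embryos respond, but both genes lie between the same loxP sites and should leave together.

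Lingering Agrobacterium could supply a reporter band, and even a junction if Cre leaked in the bacteria. However, it should also supply backbone, which you do not detect, and it would hardly account for fluorescent regenerated plants. Transient expression is similarly unlikely to last through selection and regeneration.

Incomplete excision is the more realistic possibility. An intact copy in the sampled tissue should give Wus2, Bbm or Cre bands, and all three are absent. The reporter and junction products show that the DNA amplifies. An unexcised sector elsewhere in the plant, or a small stray fragment, remains a risk, but your word "apparently" allows for that, and progeny testing will show what is inherited. Healthy growth is consistent with excision, since continued expression of these genes tends to disturb development.

Independence is the firmest part, because plants from different embryos cannot be clones of one integration event. Any one plant could still have several insertions or be chimeric, which is what your next tests address.

I would therefore conclude, with good confidence, that you have 12 independent, apparently excised events from 200 embryos, a yield of 6%, within 18 fluorescent regenerants, or 9%. The other six stay outside that count. You would not yet be claiming single-copy insertion, heritability or a measured benefit from the embryogenesis genes, so no further control is needed. Take the 12 forward to copy-number analysis, self them, and test the progeny as you propose.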